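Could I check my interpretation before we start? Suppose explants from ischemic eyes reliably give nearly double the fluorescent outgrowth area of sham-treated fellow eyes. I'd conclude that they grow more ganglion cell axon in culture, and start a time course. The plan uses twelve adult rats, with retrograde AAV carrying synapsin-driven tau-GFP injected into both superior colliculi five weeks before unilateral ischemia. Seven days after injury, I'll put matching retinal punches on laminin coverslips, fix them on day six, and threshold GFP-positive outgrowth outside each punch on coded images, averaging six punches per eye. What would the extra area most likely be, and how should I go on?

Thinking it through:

The first concern is whether something other than ganglion cell axons could supply the area. Ischemia activates glia, which can migrate onto laminin, and a general stain might count their processes. Here, retrograde delivery from the colliculi and the synapsin promoter together restrict expression largely to ganglion cells. Labelling both sides five weeks before injury also makes unequal uptake caused by ischemia unlikely.

The tag is not inert, since tau binds microtubules and can alter axon growth and transport. Both eyes carry it, however, so it is more likely to affect absolute growth than to create a doubling. Injury could change promoter activity, but damaged ganglion cells would more plausibly dim than brighten, working against the proposed result. Ganglion cell death should work in the same direction.

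Dying cells could also pass GFP to phagocytes, which may be autofluorescent and can leave the explant. These would appear as rounded cells or puncta, readily distinguished from long, continuous fibres, and much of the ingested GFP should be degraded. Looser bundling could increase thresholded area too, although there is no particular reason to expect it to explain a consistent twofold difference. Matched punches, coded images and averaging within each eye handle the main sampling concerns.

There is also a credible biological explanation. Adult ganglion cells grow poorly when freshly explanted, and prior injury with its accompanying inflammation can prime survivors to extend axons. Seven days is a reasonable interval for that response.

The extra area would most likely be real ganglion cell axon, and the interpretation is reasonably secure as worded. Go ahead with the time course, analysing the twelve rats as pairs and checking in the existing images that the threshold follows fibres. The time course can then help show whether the axons start earlier or extend faster.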